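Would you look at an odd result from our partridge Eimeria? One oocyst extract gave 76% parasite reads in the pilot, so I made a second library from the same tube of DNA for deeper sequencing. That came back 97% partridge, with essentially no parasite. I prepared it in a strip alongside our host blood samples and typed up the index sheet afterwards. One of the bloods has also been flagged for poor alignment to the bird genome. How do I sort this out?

The oocyst library and the flagged blood have very probably swapped identities, either on the index sheet or in the strip. The same DNA can't go from 76% parasite to essentially none, and a blood that aligns poorly to the bird is just what the other half of a swap looks like. Your deep Eimeria data are probably intact under the blood's name.

1. Map about 100,000 reads from the flagged blood to both the partridge genome and the Eimeria reference used in the pilot. Roughly 76% parasite would all but settle it. Screen the rest of the strip at the same time.
2. Compare the index sheet with the tube positions, index wells and any bench notes. Mirrored positions suggest a reversed strip, while neighbouring ones suggest a simple swap or shifted rows. A reversal or shift could also have mislabelled other bloods, which would all still align perfectly well.
3. Confirm identities from the reads. Parasite variants should match the pilot, and the mitochondrial genome is a good place to look because even shallow runs cover it. Check the bloods against any earlier genotypes, and compare Z and W chromosome coverage with recorded sex, which can expose an error but can't prove identity.
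4. If it all fits, correct the sheet and relabel or demultiplex again, keeping the original files and a note of the change. You won't need to resequence. Genotype any uncertain bloods from their original DNA before using them.

If the flagged blood isn't Eimeria, ask the core for the commonest index pairs among the undetermined reads, since your library may carry one you didn't list. If the parasite reads are nowhere, blood DNA probably went into that well. Check the original extract by parasite and host qPCR, then remake the library on its own.

For future preps, write the index sheet first, mark one end of the strip and photograph it beside the index tubes.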